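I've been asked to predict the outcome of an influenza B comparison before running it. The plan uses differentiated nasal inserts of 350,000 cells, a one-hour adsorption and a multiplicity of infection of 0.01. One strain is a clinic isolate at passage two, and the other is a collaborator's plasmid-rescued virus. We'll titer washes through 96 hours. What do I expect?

I have one preparation of each thing, from unrelated sources, and just one number saying they're comparable. Whatever that number ignores will end up attributed to the name on the tube. It reminds me of powders sold as fucoidan, a seaweed polysaccharide: some give a plausible molecular weight while containing no detectable fucoidan, so other ingredients' properties are reported under its name.

I don't doubt my viruses' identities, but a titer is similarly silent about the rest of the contents. Passaged influenza can look inferior to rescued virus at 0.01 and 0.1 and still tie at 0.001, probably through defective particles competing with intact ones or inducing interferon. The evidence is narrow, and I don't know that this stock does it. So I half expect the isolate to trail, and I couldn't interpret it if it did.

Since 0.01 may be too high to escape the stock's influence, I'll ask for eighteen inserts from one batch and give triplicates 350, 3,500 or 35,000 infectious units of each virus. The lowest, 0.001, will be my prespecified comparison. A gap at every dose before the plateau would support a strain difference. One that opens only at higher doses goes down as a probable stock artifact, pending a repeat with an independent preparation.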